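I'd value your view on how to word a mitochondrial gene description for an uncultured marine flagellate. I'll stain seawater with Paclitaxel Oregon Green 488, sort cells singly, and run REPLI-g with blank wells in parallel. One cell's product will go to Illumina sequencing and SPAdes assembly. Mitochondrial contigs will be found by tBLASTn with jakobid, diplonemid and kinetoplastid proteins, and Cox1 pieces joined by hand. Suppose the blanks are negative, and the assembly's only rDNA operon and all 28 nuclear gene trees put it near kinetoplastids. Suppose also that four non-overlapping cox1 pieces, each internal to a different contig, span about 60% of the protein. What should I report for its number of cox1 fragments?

The obvious count is four, taken as a minimum because about 40% of the protein is missing. Each piece has flanking sequence on both sides, so you aren't just seeing an intact gene broken at contig ends.

Could the pieces belong to something else? A stray diplonemid would matter, since its cox1 is fragmented too. But it would have to supply several mitochondrial contigs while leaving no rDNA, which is normally multicopy, and no trace in 28 nuclear gene trees. If your own cell's mitochondrial DNA had also amplified, I'd expect competing versions of cox1, and your pieces don't overlap. With a singly sorted cell and negative blanks, contamination is too unlikely to change the description.

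So the minimum stands. The remainder could lie in one piece or several, lost to uneven amplification or too short or divergent for tBLASTn. I'd write: "Cox1 is encoded in at least four separate fragments, which together cover about 60% of the protein; the total number of fragments is undetermined."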